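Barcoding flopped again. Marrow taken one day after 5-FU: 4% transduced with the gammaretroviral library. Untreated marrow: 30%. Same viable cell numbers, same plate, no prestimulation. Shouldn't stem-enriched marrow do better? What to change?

Your cells probably weren't dividing. Gammaretrovirus needs mitosis, and 5-FU kills cycling cells, leaving mostly quiescent survivors on day one. The 30% in untreated marrow shows that the virus works.

- Harvest four to five days after 5-FU, when stem cells are cycling.
- Prestimulate for 24 to 48 hours, typically with 100 ng/mL SCF, 50 ng/mL TPO and 10 ng/mL each of IL-3 and IL-6 for mouse marrow.
- Transduce on RetroNectin, keeping the cytokines present.

Pilot the later harvest with and without prestimulation, alongside untreated marrow, and read it at 48 to 72 hours. Aim for roughly 15 to 30% to limit multiple barcodes per cell. If you need day-one marrow or minimal culture, switch to a lentiviral library, which depends less on division.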